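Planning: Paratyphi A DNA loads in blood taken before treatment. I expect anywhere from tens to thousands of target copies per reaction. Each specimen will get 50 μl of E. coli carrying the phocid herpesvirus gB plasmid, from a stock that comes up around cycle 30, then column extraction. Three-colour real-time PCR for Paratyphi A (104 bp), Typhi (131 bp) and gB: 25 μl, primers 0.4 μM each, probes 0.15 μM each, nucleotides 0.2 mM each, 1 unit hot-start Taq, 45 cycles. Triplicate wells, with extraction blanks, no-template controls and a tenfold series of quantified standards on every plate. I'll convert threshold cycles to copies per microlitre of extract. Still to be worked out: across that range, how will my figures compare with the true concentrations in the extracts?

Target DNA can be left behind during blood processing, lysis, column binding and elution. Those losses would matter for copies per millilitre of blood, but they occur before the quantity requested here, which is the concentration in the extract. From that point, an aliquot enters the well and its threshold cycle is compared with the standards.

The main possible distortion is competition from gB. A control appearing near cycle 30 corresponds very roughly to hundreds or a thousand copies. Thousands of Paratyphi copies should cross threshold slightly earlier, while tens should cross around cycles 34 to 36. To bias the weakest samples twofold, the control would have to cost them a full cycle during that short lead.

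The reagent budget makes this unlikely. Each well holds 10 pmol of each primer and 20 nmol of total nucleotides. Even complete conversion of the gB primers into a product of roughly 100 to 150 bp would consume only about 2 to 3 nmol. The targets use separate primers and probes, and the Typhi reaction will normally have no template. Accumulated control product can occupy polymerase near its plateau, but the Paratyphi signal should be crossing threshold by about then. A lower final fluorescence is more likely than an appreciable delay. Serious suppression would be expected with a much stronger control, leading by ten cycles or so.

Inhibitors carried over from blood could also delay specimens relative to clean standards. Column purification usually removes them adequately, and substantial inhibition would show as a late gB signal.

The figures should therefore be close to the true extract concentrations across the range, with no important systematic bias. Agreement within roughly twofold is reasonable, with better precision at thousands of copies and more sampling scatter at tens. They should be reported as extract concentrations, as planned.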